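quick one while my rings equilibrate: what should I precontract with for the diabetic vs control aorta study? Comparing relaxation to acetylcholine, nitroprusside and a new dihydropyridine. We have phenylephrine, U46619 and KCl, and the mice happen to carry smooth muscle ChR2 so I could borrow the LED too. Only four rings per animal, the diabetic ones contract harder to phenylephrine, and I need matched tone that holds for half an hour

Use phenylephrine, titrated ring by ring to the same tone. It suits all three relaxants, but can dip and then creep up in mouse aorta, so let it settle. Get a 60 mM KCl reference, wash, then start at about 30 nM and step up to roughly 60 to 70% of that reference, often at 0.1 to 1 µM. The diabetic rings should need less. If controls can't reach that target submaximally, lower it for both groups, and record absolute force too, since diabetes can change the KCl response.

I would allocate the four rings this way:

- Ring one gets acetylcholine, from 1 nM to 10 µM.
- Ring two gets nitroprusside, from 0.1 nM to 10 µM.
- Ring three gets the dihydropyridine, initially from 0.1 nM to 1 µM. These act slowly, so use fewer steps if time is tight, and nothing afterward because washout is poor.
- Ring four gets matching vehicle additions, to separate relaxation from fading tone.

If phenylephrine drifts by more than about 10 to 15% or oscillates badly, switch both groups to U46619, titrating from about 3 nM and usually ending at 10 to 100 nM. It tends to hold better, but has a steep curve and washes out slowly.

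KCl is a poor common choice because it suppresses relaxation through hyperpolarization and favors calcium channel blockers. That makes it a useful second test for your dihydropyridine, though, so wash ring two and run that curve on 60 mM KCl if it recovers.

Skip the LED today. Dim light gives steady, adjustable tone, but needs calibrating: brighter light apparently admits calcium through ChR2 itself, which would make your dihydropyridine look weak. To use it later, run light curves with and without 1 µM nifedipine in both groups and stay where it abolishes contraction, below roughly 0.1 mW/mm², which also avoids alkalinizing the cells. Blue light can also relax vessels and may degrade nitroprusside and your new compound. Wrap those two stocks in foil while you wait.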